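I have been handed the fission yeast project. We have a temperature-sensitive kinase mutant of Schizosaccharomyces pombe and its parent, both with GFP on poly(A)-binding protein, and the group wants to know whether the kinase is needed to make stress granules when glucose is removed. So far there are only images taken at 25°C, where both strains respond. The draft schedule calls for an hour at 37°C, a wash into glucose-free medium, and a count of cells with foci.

That hour worries me. In budding yeast it can itself suppress starvation granules. If that happens here, my mutant will look defective beside its unheated half, while a real defect could vanish beside a suppressed parent. Finding no foci in heated, fed cells wouldn't rule this out.

The budding yeast evidence is thin and its timings aren't established for pombe, so I'll calibrate on the parent first. I'll give it 0, 10, 20, 30 or 60 minutes at 37°C, wash with or without glucose, and calculate induction as the starved percentage with foci minus the fed percentage. Only holds that leave induction near the unheated value qualify.

My first candidate is 10 minutes in prewarmed medium, followed by 10 minutes of warm starvation, provided unheated pombe responds that quickly. If heating weakens the parent's response, I'll cut the heat. Starving longer could let a slow mutant catch up.

Then I'll score both strains blind, shifted and unshifted, and ask whether the mutant loses more induction. A negative stays open until I've confirmed that the kinase was inactivated.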